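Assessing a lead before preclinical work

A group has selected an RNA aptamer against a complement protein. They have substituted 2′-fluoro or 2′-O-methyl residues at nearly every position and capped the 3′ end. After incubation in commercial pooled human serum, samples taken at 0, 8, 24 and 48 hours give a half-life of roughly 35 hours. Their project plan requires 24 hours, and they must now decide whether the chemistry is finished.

A half-life describes the serum as well as the aptamer. Human sera vary enough in nuclease activity to shift it more than tenfold, so a fixed threshold can pass or fail even an approved drug's oligonucleotide.

The remedy is a paired comparison. Obtain at least three independent human sera that have not been heat-inactivated, and keep them separate. In each, incubate the lead in parallel with a clinically validated aptamer of similar chemistry, such as the pegaptanib oligonucleotide. Match PEG status, concentration, serum fraction and, where possible, end protection. Hold at 37 °C and sample at 0, 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours.

Measure the full-length fraction by denaturing PAGE, fit exp(−kt), and calculate the half-life as 0.693/k. Divide the lead's value by the benchmark's within each serum. Advance the lead if this ratio is at least one in the most reactive serum and it lasts long enough for its purpose in the others. This working rule rests on limited evidence, so repeat close comparisons independently.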